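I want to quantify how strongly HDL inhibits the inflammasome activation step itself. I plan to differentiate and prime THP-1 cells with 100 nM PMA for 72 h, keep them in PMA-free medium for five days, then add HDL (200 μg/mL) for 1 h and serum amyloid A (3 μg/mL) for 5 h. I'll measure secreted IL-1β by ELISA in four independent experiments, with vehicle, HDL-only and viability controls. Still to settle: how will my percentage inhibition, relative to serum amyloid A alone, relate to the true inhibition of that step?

My starting point is that the ELISA reports released IL-1β, which depends on both the supply of pro-IL-1β and its processing. PMA induces that precursor, but after five days without PMA I expect it to have largely declined, although the cells stay differentiated. Serum amyloid A must then supply much of the priming through Toll-like receptors, as well as activating NLRP3, and five hours allows both.

HDL arrives first, so it can reduce that new priming, both by dampening signalling and by binding serum amyloid A, which it has in large excess. If HDL did nothing to activation but halved precursor production, I would still see roughly 50% inhibition, with normal viability and clean controls. This effect could therefore account for most of the result.

I expect the percentage to overestimate inhibition of the activation step, possibly greatly, because it combines both stages. To isolate activation, I would prime with LPS for about three hours, wash, then add HDL and serum amyloid A, confirming comparable pro-IL-1β and NLRP3 levels and measuring ASC specks or cleaved caspase-1. A parallel nigericin or ATP arm would help distinguish inhibition of the inflammasome from sequestration of its stimulus.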